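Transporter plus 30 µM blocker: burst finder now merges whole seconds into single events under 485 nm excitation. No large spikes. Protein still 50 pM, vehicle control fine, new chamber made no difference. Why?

The blocker, or an impurity in it, is probably fluorescing at 485 nm. At a 600,000-fold excess over protein, even feeble emission can hold the baseline above your threshold, so bursts never end.

1. Record 30 µM blocker without protein. A smooth, raised baseline compared with vehicle confirms it.
2. Reanalyse using each run's own background, with a threshold around five times that rate, and subtract background before calculating FRET. If you have alternating red excitation, search on those photons instead.
3. Reduce the blocker to the lowest saturating dose, about twenty times its Kd, or try a purer batch.

If the bursts remain buried, switch to a green-excited donor such as Cy3B, or use another blocker. Simply capping burst duration would leave the contaminating photons in your efficiencies.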